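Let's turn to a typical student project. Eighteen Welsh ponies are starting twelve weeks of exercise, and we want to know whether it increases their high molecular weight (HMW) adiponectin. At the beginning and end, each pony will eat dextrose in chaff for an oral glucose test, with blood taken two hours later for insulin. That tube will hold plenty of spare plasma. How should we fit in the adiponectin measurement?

It needs an earlier tube. Withhold hay and concentrates for at least three hours, then draw blood just before the bucket goes in. Do that at both visits. The glucose meal itself raises HMW adiponectin, typically by about a fifth to a half within two hours, even though total adiponectin appears steady. Some ponies rise a lot and others not at all, so you cannot convert the spare plasma's result into a resting value. And never compare a resting sample with a post-test one, or you may credit exercise for what breakfast did.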